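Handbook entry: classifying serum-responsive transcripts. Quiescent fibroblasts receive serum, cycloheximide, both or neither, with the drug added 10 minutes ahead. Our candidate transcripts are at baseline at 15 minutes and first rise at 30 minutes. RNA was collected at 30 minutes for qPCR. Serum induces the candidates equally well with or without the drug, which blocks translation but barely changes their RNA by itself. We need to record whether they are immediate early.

1. Compare the harvest time with the first rise. A harvest well after onset can mislead, because cycloheximide activates stress kinases and prevents synthesis of feedback repressors, which may let initially suppressed RNA catch up. Here the harvest coincides with onset, so there is no earlier phase of induction to conceal. Use the ordinary comparison.

2. Confirm significant induction by serum and convert the qPCR values to linear quantities. The calculation divides by the induction, so a negligible response makes it unstable.

3. Calculate inhibition as 1 − (B − U)/(S − U), where U is untreated, S is serum alone and B is both treatments. This gives the share of induction lost without translation.

4. Repeat with B − C as the numerator, where C is drug alone. Agreement shows that subtracting the drug's own contribution leaves the call unchanged.

5. Record candidates with less than 20% inhibition as immediate early, noting the 30-minute harvest. The cutoff is a convention, but resistance at onset is the evidence this label needs. No earlier harvest is required.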